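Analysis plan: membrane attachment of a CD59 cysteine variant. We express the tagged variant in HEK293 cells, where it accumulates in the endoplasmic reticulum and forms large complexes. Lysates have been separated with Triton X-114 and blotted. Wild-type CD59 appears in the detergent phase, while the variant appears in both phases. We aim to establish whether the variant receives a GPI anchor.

A divided signal can arise even when every molecule is anchored, probably because aggregates bury their lipid. We will therefore denature whole lysate before the first separation. Treating only the detergent phase would miss the material in question.

We will mix 120 µL lysate with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature, then add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 in PBS. Separations will use 10 minutes at 37°C and 10 minutes at 21,000 × g, unchilled.

The remaining 0.5 M guanidine can block phosphatidylinositol-specific phospholipase C (PIPLC). We will therefore discard the aqueous layer and redissolve the roughly 50 µL detergent phase on ice with 550 µL of the 0.1% buffer. Paired samples will incubate with or without 8 U PIPLC for 2.5 hours at room temperature before another separation.

Enzyme-dependent loss from detergent will count as qualitative evidence of anchoring. These conditions have limited validation, so an endogenous anchored protein must shift before we accept a negative result.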